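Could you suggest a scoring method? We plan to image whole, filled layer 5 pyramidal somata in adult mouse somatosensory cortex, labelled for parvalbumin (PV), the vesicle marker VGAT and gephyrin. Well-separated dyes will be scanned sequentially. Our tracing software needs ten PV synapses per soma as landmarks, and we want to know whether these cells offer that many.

Bleed-through is the usual fear, but your dyes and sequential scanning address it.

The conventional score makes one marker mandatory, and such rules lose atypical members. Sorting mutated B cells by the marker GL7 misses some, probably because they shed it while maturing. Likewise, gephyrin can be undetectable at 20–35% of somatic inhibitory synapses, and at about 60% of confocal PV contacts. Findings differ among labs, so a full census needs checking with GABA-A receptor labelling.

Those omissions matter only if they could change your answer. Expect about 125 touching boutons, so even keeping 40% leaves around 50, far above ten. Score PV/VGAT boutons facing gephyrin in the usual way, and take ten clear ones as landmarks.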